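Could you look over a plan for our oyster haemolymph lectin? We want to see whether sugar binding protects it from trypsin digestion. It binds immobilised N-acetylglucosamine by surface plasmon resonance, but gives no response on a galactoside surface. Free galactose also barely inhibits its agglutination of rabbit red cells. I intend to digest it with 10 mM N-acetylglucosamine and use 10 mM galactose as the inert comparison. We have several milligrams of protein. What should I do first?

First find out whether free galactose binds. Your chip holds it by the anomeric carbon, and agglutination reports only on sites that grip red cells. A separate pocket that buries the anomeric hydroxyl escapes both tests, even if it binds as tightly as the main site.

1. Run isothermal titration calorimetry with N-acetylglucosamine, galactose and two other candidate controls. Start with 50 µM lectin and twenty 2 µL injections of 20–50 mM sugar in matched buffer.
2. Subtract sugar-into-buffer heats, and adjust concentrations to finish severalfold above the dissociation constant, Kd.
3. If n[protein]/Kd is below about 1, fix the stoichiometry n at several plausible values and check that Kd holds steady.
4. Repeat flat titrations at another temperature, since binding can produce little heat.
5. If galactose binds, repeat with saturating N-acetylglucosamine in cell and syringe. Independent binding should persist.

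Choose a control with low occupancy, [sugar]/(Kd + [sugar]). At 10 mM, a Kd of 10 mM fills half the sites, so such a control might itself protect against digestion.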